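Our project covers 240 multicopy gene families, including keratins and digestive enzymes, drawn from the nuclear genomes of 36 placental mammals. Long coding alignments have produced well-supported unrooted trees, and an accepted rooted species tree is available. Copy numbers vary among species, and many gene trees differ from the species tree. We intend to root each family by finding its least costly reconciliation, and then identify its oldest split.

Analysis plan

**Choice of approach.** Reconciliation rooting needs special handling when genes move horizontally, as they commonly do among prokaryotes. There, a transfer cost of 5, against 1 for loss and 2 for duplication, gives better roots than the default of 3. Transfer-rich families are better rooted from branch lengths by minimal ancestor deviation, because their reconciliation roots drift toward the tips.

Our families are ordinary nuclear genes of mammals, for which horizontal transfer is negligible. Duplication and loss account for their varying copy numbers. There is thus no transfer cost to tune and no need to sort families by transfer frequency. We will use standard duplication-loss parsimony as intended.

**Procedure.**

1. We will label each gene with its species and confirm that each locus appears only once, since alternative transcripts would resemble recent duplications.
2. Each branch of a gene tree will be tried as the root.
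3. Under each rooting, every internal node will be mapped to the last common ancestor, in the species tree, of the species found beneath it.
4. A node will count as a duplication if it maps to the same place as at least one of its children. Losses will be counted wherever the mapping implies a descendant lineage that lacks the expected copy.
5. We will sum duplications and losses using the program's usual weights and select the lowest-scoring root. All tied positions will be reported.
6. We will repeat the rooting on bootstrap trees and record how often the same split is chosen. The trees are well supported, but a wrong branch or incomplete lineage sorting around a rapid radiation can still imitate a duplication followed by losses.
7. Where a root depends on an apparently missing copy, we will inspect that genomic region for assembly or annotation gaps.

**Reporting.** For each family, we will provide the rooted tree, the members of its two oldest clades and the stability of that division across bootstrap trees.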